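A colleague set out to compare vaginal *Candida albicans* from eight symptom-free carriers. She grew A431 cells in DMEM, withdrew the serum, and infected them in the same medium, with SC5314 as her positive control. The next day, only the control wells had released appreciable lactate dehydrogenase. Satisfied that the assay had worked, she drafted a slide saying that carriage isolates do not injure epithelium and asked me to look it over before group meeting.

The slide should wait until she has repeated the infection in RPMI-1640. Epithelial injury depends on hyphae and the candidalysin they secrete, and serum-free DMEM leaves most vaginal isolates as yeasts or short germ tubes. SC5314 filaments unusually readily, so its success cannot show that the conditions suited her isolates. Nor does the carriers' lack of symptoms reliably predict low damage.

She should starve confluent cells overnight in RPMI, then use serum-free, phenol red-free RPMI for both the medium change and the yeast suspension, at 100 µL each. A well of 5 × 10⁴ cells needs 500 yeasts. Restoring serum would be a poor shortcut, as it raises background and produces hyphal clumps.

After 24 hours at 37°C in 5% CO₂, she should inspect for filaments and healthy uninfected cells, spin gently, and test the supernatants. Relative damage is 100 × (isolate − uninfected)/(SC5314 − uninfected), all from one plate. Values around 10–30% are ordinary for clinical isolates, so she needs independent repeats to distinguish modest damage from none.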